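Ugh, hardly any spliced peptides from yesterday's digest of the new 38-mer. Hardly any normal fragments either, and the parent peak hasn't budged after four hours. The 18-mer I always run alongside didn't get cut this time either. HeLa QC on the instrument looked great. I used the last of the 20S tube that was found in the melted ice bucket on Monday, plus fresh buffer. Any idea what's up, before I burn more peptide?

Your 20S has most likely lost its activity in that melted ice bucket. The 18-mer normally gets cut and didn't, so the problem is something both digests share, and the good HeLa run and visible parent peak clear the instrument. Splicing needs the same active sites as cleavage, so both would disappear together. This run tells you nothing about the 38-mer yet.

The other real suspect is the fresh buffer, since that changed too. A wrong pH, a dilution slip or the wrong stock could stall both reactions. Check the pH at your digestion temperature and go over the recipe. It's also possible that the enzyme was left out of a shared mix, which a repeat will settle.

Leave the 38-mer in the freezer and test a properly stored 20S aliquot in both yesterday's buffer and an old or independently remade batch. The quickest readout is Suc-LLVY-AMC at about 100 µM for 30 to 60 minutes at 37 °C, with excitation near 380 nm and emission near 460 nm, alongside enzyme-free wells. If you don't have any, use the 18-mer under your usual conditions and compare zero and four hours.

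If the good enzyme works in both buffers, blame Monday's tube and carry on. If it works only in the comparison buffer, discard yesterday's batch. If it fails in both, borrow some active 20S and buffer or try another lot, because your frozen stock or a shared ingredient may be bad.

Once the 18-mer is being cut again, repeat the 38-mer at small scale beside it, sampling at 0, 1, 4 and 24 hours in case it is a slow substrate. Any unquenched digest left from yesterday could take fresh enzyme as a free pilot, provided the buffer passes. Split the next 20S tube into single-use aliquots at −80 °C, so a forgotten one only costs you one experiment.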